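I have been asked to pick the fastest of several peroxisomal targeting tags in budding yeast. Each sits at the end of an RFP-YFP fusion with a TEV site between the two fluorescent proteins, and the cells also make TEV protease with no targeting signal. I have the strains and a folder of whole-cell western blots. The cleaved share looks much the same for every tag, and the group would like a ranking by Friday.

Before calling a tie, I should ask where the cutting happens. Reading the cleaved share as k_cut/(k_cut + k_import) requires imported reporter to be safe. But peroxisomes admit folded proteins with their partners, so the protease probably rides in on the reporter and cuts there. That route is unproven, but matching bands can conceal a roughly tenfold gap in import before cleavage.

I need to know where the RFP ended up. If cutting came first, it lost its tag and stayed cytosolic. If import came first, it is peroxisomal, cut or not.

I will keep reporter expression fixed, vary protease about a hundredfold, and take confocal images. YFP should always be punctate, as should RFP in a protease-free control. At one shared protease level with both RFP pools measurable, I will outline peroxisomes using YFP and find B, the background-corrected ratio of peroxisomal to cytosolic mean RFP brightness. The fraction imported first is roughly f = Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085. Friday's ranking will put the highest f first.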